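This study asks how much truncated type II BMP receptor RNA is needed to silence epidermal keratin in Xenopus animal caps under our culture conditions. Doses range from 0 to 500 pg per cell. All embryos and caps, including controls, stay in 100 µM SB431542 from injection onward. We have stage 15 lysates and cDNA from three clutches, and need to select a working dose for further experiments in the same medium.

Most people would first plot keratin against dose and take the lowest dose on the plateau. That is appropriate here.

It becomes misleading when an effect is credited to BMP alone while Activin/Nodal signaling is free to fall too. The truncated receptor can lower phospho-Smad2 before fully blocking BMP, and the combined loss favors retina. Smad2 suppression then limits the dose, possibly leaving no selective range. Here, SB431542 already blocks that pathway in every group, so the receptor has essentially no Smad2 activity left to remove.

We will normalize keratin to a reference transcript, divide by the same clutch's zero-RNA value and select the smallest dose giving maximal repression. Phospho-Smad1/5/8 should decline alongside it. Because reported inhibitor responses vary among laboratories, the same lysates will be checked for uniformly suppressed phospho-Smad2.

Conclusions will describe BMP inhibition on an Activin/Nodal-blocked background in frog caps. Other systems would need testing with and without SB431542, as prolonged blockade of both pathways can reduce eye-field expression in adherent human embryonic stem cells.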